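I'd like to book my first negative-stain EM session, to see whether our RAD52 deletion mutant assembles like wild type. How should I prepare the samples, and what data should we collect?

Book a half day and image the mutant beside wild type prepared identically. Wild type should give rings roughly 10 to 13 nm across.

1. Bring fresh gel filtration peak fractions in 20 mM HEPES pH 7.5 and 150 to 200 mM KCl. Avoid phosphate and minimise glycerol.
2. Try 10, 25 and 50 µg/mL, diluting just before use.
3. Apply 3 µL to glow-discharged carbon grids for a minute, blot, wash twice with water and stain with 2% uranyl acetate. Arrange uranyl training beforehand.
4. Collect 50 to 100 images each at about 2 Å per pixel and 1.5 µm underfocus, aiming for 10,000 particles.
5. Compare diameters, 2D class averages and the proportions of open rings, closed rings, fragments and clumps. Keep gapped rings, since they can be active and C-terminal deletions can favour closure. Not every lab sees both forms, so check your wild type, ideally also by high-resolution cation exchange.

Stain may not resolve subunit number, so add mass photometry or SEC-MALS if that matters, though neither distinguishes open from closed.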